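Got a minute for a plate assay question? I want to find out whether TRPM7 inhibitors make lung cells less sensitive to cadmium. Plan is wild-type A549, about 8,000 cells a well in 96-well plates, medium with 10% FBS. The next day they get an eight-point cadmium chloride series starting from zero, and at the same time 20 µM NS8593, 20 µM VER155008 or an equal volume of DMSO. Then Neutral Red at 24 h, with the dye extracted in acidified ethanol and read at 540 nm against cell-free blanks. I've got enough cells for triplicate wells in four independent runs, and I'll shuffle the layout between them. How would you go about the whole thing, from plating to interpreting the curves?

Let's start with what 540 nm reports: dye trapped in acidic lysosomes, so cell number times uptake per cell. NS8593, a lipophilic base, could alter that uptake, and either compound could slow growth. Our zero-cadmium wells capture both, and a constant proportional loss cancels when we normalise each arm to its own zero.

What if there's no protection at all? The normalised curves should roughly overlap. Arrested cells can look slightly resistant because they have no growth left to lose, but 24 hours is only about one doubling, and cadmium killing is usually steep. We'd expect a small shift, roughly tens of percent, unless the inhibitor alone removes much of the signal.

We should also remember that VER155008 inhibits Hsp70, which helps cells survive cadmium. That could offset protection, so a flat or leftward result in that arm wouldn't exclude TRPM7.

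So we can run this as planned. We plate evenly, fill edge wells with buffer, and keep DMSO and serum lot constant, since serum binds cadmium. After a range-finder, we dose to span full survival to near-complete killing. At 24 hours we inspect the cells, replace the treatment with Neutral Red medium for two to three hours, rinse gently, extract and subtract blanks. We fit each arm against its own zero, compare log LC50s within runs, and report inhibitor-only signals too. A consistent rightward shift, with healthy inhibitor-only wells and visibly more survivors, means protection. Attributing that to TRPM7 would take a knockdown or knockout.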